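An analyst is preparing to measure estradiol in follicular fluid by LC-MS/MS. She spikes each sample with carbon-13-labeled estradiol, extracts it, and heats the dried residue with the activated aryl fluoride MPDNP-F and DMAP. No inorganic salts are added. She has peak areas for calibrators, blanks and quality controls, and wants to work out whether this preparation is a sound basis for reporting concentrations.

Peak area is proportional to the amount of estradiol multiplied by the fraction derivatized. Dividing by the labeled standard's area cancels that fraction, but sensitivity still depends on it, so the base must suit the reagent.

With sulfonyl chlorides, DMAP lowers that fraction, and quinuclidine in acetonitrile is the better salt-free replacement for carbonate. Her reagent, however, is MPDNP-F, whose reaction with estradiol DMAP does promote. She should therefore keep DMAP, fit area ratio against calibrator concentration, confirm the quantification limit in matrix as usual, and read her samples from the curve.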